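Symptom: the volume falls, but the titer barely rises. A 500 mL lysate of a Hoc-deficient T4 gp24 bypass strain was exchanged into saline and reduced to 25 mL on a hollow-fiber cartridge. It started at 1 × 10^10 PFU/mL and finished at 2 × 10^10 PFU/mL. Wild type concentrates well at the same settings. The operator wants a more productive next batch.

Switch this strain to gravity size exclusion on Sepharose 4B, collecting the void peak. Start with richer lysate if dilution matters. Without both gp24 and Hoc, retained phage can lose infectivity during pumping, so concentrating further may cost more. Calculate recovery as (output titer × output volume)/(input titer × input volume), which here is only 10%. Evidence is sparse, and no safe pressure is known. Return to the cartridge only after repeated small pilots, with wild-type and unpumped controls and titers of permeate and rinse, recover enough infectious phage.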